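Putting a deleted gene back is meant to show whether that gene can restore a lost ability. In the parasite Leishmania, a restored gene can make protein in culture and RNA in its sand fly host, yet give no detectable protein in the fly, for unknown reasons. Checks that stop short of the real requirement can pass a preparation that fails it.

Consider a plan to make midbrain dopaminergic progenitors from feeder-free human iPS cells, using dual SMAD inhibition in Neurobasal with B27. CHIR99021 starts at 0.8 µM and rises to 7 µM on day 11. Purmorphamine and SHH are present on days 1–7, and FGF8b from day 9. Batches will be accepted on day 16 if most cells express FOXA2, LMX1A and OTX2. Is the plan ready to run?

Acceptance here rests on signs that appear partway through the process, and these can stay normal when a later step falls short. The three markers correspond to the parasite's RNA, and complete midbrain identity, including EN1, to its protein. The plan is therefore liable to overstate the yield of correctly patterned cells.

The analogy tells us what to measure, but the remedy is particular to these cultures. Hedgehog stimulation remains useful after FOXA2 is widespread: continuing purmorphamine can markedly raise the EN1-positive fraction while the other three percentages stay flat. The mechanism is unknown and the evidence limited, so settle the duration for each line.

Give 2 µM purmorphamine and 100 ng/mL SHH from day 1. In at least three differentiations, compare stopping purmorphamine on day 7 with continuing it to day 16, holding everything else constant. Adopt the schedule that consistently gives the most EN1/LMX1A double-positive cells among all nuclei while preserving FOXA2 and OTX2.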